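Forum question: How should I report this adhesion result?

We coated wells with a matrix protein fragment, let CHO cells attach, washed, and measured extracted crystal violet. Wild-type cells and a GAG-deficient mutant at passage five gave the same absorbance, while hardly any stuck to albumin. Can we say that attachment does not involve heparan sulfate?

Best answer: For now, it is inconclusive. Cells making heparan sulfate can dominate even a young mutant stock within weeks, and extracted dye cannot reveal which cells attached. Repeat the assay while staining some of each input suspension with 10E4 antibody for flow cytometry, including a viability dye and a secondary-only control. If the mutant shows a positive subpopulation, seed 0.5–1 cell per well, confirm single colonies, and retest adhesion with a clone that stains negative. Equal attachment supports heparan sulfate independence once the mutant is uniformly negative and the wild type positive.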